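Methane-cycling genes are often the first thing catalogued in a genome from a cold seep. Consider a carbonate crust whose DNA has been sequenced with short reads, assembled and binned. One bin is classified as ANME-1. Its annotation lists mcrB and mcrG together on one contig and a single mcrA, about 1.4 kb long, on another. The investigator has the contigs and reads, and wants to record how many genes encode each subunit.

The count has to come from the DNA, because the annotation may omit a copy. Some ANME-1 have both a full mcrA of about 1.7 kb beside mcrBG and a very similar, separate copy about 300 bp shorter. If assembly stops inside the full gene, the gene caller may skip its remnant.

First, extract everything from mcrG to the contig end and search it in all six frames against full-length ANME-1 McrA. Align very short stretches as nucleotides. Predicted proteins cannot reveal an uncalled fragment.

Next, confirm that the short gene has sequence on both sides, and look there for XerC/XerD-type tyrosine integrases. Align both mcrA sequences to a full reference. Halves of one gene complement each other, whereas two loci cover the same positions with different neighbors.

An integrase-flanked copy plus a terminal fragment supports two genes: a probable mcrBGA operon interrupted by assembly and a separate truncated mcrA. If too little DNA follows mcrG, leave the count unresolved. This pattern is known from few metagenome-assembled genomes, so check the junctions against your reads.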